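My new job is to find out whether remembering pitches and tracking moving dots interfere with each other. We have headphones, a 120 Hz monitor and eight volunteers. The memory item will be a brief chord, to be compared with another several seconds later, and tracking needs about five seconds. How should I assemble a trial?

The memory delay is an inviting slot for the dots, but filling it would put one task inside the other. People probably favour the inner task, leaving the outer one to absorb any loss. With colour memory on the outside, tracking often looks untouched, even when calibrated and answered first. I can only suspect the same of chords, but I'd risk calling mutual interference one-sided.

I'll give them one timeline instead. The chord will sound while the target rings are showing, for about 1.2 seconds if piloting shows that's enough. When the dots stop, the comparison chord and probe ring will arrive together, and only afterwards will a random prompt request one answer. I'll calibrate both tasks to about 75% and keep the stimuli identical in single-task blocks. If the interference is mutual, each score should fall below its own baseline.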